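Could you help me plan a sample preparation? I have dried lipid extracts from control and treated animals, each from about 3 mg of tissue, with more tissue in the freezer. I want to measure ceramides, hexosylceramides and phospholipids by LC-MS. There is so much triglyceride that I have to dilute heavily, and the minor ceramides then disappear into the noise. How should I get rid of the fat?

A quick cleanup with hexane and 95% methanol would give healthy phospholipid peaks and misleadingly small ceramide peaks. Water drives ceramides into the hexane, whatever their chain length. Compared with anhydrous methanol, expect to lose over half the signal at 5% water and about a quarter at 2%.

Use 2%, accurately measured. That already removes most triglycerides and cholesteryl esters while keeping phospholipids and hexosylceramides.

Extract your frozen tissue with class-matched standards already added, including a deuterated ceramide. These correct for losses, although they cannot restore sensitivity. Give each dried extract 2 mL of hexane and 1 mL of the 2% mixture. Vortex three times for 30 seconds and centrifuge for five minutes. Dry the lower layer under nitrogen at 30°C, then reconstitute it with less dilution than before.

The evidence across tissues is thin, so first partition your existing extracts, pooled, at 0%, 2% and 5% water in triplicate. Analyze both layers and adopt the least water that clears enough fat.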